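Dear student,

People who test mice tend to assume that a saline injection leaves sucrose preference alone. Yet an unfamiliar injection can make mice drink more water, probably through stress. Sucrose becomes a smaller share of the total, although they drink as much as before. A procedure can change a fraction entirely from underneath.

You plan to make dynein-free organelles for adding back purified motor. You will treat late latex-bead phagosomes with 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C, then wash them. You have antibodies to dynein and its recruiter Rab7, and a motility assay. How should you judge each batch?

The handy benchmark lies in the membrane that you're stripping, and a dwindling benchmark exaggerates whatever is measured against it. Rab7 is your total fluid, except that it falls, so dividing by it could suggest that stripping added motors.

Extraction can remove about half the Rab7 and flotillin yet leave dynein in place, less clustered. Dynein over Rab7 would double, while poor movement might persuade you that the motor had gone. Experience varies among labs, so try one batch first. Match treated and untreated beads by optical density at 600 nm against a standard curve, and compare the dynein bands directly, in the linear range. If they are equal, you need another way to remove the motor.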